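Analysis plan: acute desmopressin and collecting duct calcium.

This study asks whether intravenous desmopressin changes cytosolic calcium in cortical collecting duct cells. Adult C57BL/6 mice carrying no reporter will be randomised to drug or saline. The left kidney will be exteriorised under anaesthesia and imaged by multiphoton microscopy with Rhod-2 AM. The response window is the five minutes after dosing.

Loading. Dye will be infused by micropuncture into distal tubules or neighbouring interstitium, starting at 150 µM, with 30 minutes for de-esterification. Subcapsular delivery is unsuitable because it labels proximal tubules while barely labelling ducts, even with an anion transport inhibitor. Because that comparison is qualitative, a pilot will verify loading, along with signal stability over ten minutes.

Eligibility. Ducts, recognised by branching and cobblestone epithelium, must retain flow and have cytoplasm clearly brighter than in uninjected areas. Damaged cells and those with punctate staining will be excluded. A flat trace will count as a negative only if the cell responds to local ATP afterwards.

Outcomes. Spontaneous peaks can reach about three times resting fluorescence, so a peak after dosing does not establish an effect. We will acquire five minutes before and five after dosing at 1 Hz. After background subtraction, each trace will be divided by its baseline level between peaks. Changes in mean signal and peak frequency will be averaged per mouse and compared between arms.

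Interpretation. Luminal diameter will be reported because desmopressin may alter flow, and thereby calcium.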